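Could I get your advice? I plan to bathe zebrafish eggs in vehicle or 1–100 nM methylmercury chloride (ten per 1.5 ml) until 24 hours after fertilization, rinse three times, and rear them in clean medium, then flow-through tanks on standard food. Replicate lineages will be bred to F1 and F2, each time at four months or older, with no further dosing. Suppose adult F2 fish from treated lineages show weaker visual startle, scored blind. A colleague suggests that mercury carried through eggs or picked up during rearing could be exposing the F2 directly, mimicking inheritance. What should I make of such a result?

Let's ask what a weaker startle actually reports. It reflects the eye, brain and muscles together, and direct mercury toxicity could look just like an inherited defect. So we need to work out how much mercury could reach the F2.

At the top dose, 1.5 ml of 100 nM solution holds 150 pmol. Even with complete uptake, each embryo gets 15 pmol, or about 3 ng of mercury. Suppose it loses none while growing into an adult of a few hundred milligrams. Each egg is roughly a thousandth of that mass or less, so an F1 embryo receives a few picograms. Repeating the process leaves an F2 embryo with a few femtograms, roughly a millionth of the original dose. Even if eggs concentrated mercury tenfold at both steps, we would be about a hundred times below the amount available per embryo at 1 nM. Carryover is far too small to be a credible explanation.

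What about uptake during rearing? Fish food does contain some mercury, probably much more than that inherited trace, but controls eat it too. To create our difference, it would have to track ancestral treatment across replicate lineages. Rinsing and flow-through water leave no plausible route for that. If nothing were inherited, we would expect treated and control F2 to respond alike.

We should also check whether the original bath touched the cells that made the F2. It reached the F0 embryos and their primordial germ cells, which give rise to F1. The F1 germline formed long afterwards, so F2 is the first unexposed generation in fish.

We should therefore read a consistent deficit across lineages as evidence of a transgenerational effect of ancestral methylmercury exposure. Your colleague's mechanism is quantitatively implausible here. The result would not yet tell us whether transmission is epigenetic or genetic, or whether the defect is visual or motor.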